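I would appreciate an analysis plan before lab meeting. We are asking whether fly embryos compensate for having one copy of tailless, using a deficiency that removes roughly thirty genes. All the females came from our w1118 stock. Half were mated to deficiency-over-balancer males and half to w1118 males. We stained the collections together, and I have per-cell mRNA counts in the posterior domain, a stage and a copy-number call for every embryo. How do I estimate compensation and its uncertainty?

Most people would start by dividing the one-copy mean by the wild-type mean, and that is the right analysis here.

It becomes unreliable when the one-copy embryos come from mothers heterozygous for a large deficiency and the controls do not. Such mothers may build different eggs, which can push up even zygotic transcription and make partial compensation look complete. That situation calls for crosses in both directions, with the estimate taken from deficiency fathers. All your mothers were w1118, so you already have the maternally matched comparison.

1. Select the one-copy embryos from the deficiency cross and the two-copy embryos from the w1118 cross. Apply the same stage window and image quality criteria to both.

2. Define the posterior region by the same rule in every image. Average the per-cell counts within it to get one value per embryo, since cells from one embryo are not independent replicates.

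3. Average those values within each group. Calculate R as the one-copy mean divided by the two-copy mean.

4. Convert R to the fraction of lost expression recovered, 2R − 1. Without compensation, R would be 0.5 and recovery would be zero. An R of 0.75 would mean that half the loss is recovered, and an R of 1 would mean all of it.

5. Resample embryos with replacement within each group a few thousand times, recalculating R each time. Take the 2.5th and 97.5th percentiles as a 95% interval, and convert both limits with the same formula.

6. Plot the individual embryos, and give the estimate, its interval and both parents' genotypes. An interval for R lying wholly between 0.5 and 1 supports partial compensation. If it includes 0.5, you have not demonstrated compensation, and if it spans both values, you need more embryos.

You can run all of this on your current collection before the meeting.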